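A rat dosed awake to activate its spinal astrocytes later flinches from light touch. Dosed under anaesthesia, it may wake with normal sensitivity, probably because the effect needs touch and movement during the first minutes.

Similarly, improved enzyme-secreting variants of the fungus Trichoderma can resemble their parent as young germlings. Their altered protein processing probably matters only days later, when secretion is heavy. Both tests seem to omit the circumstance that makes a difference count.

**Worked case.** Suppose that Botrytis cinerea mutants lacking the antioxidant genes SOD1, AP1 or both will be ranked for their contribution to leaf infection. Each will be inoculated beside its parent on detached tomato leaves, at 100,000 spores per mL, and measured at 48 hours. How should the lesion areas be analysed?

This ranking also relies on one convenient condition, where a function needed under pressure may sit idle. The leaf corresponds to the sleeping rat or young germling, and the host's oxidative burst may be the missing pressure, although that is untested. Expect the ranking to be flattened.

No analysis recovers defects that detached tomato largely hides, such as the ap1 mutant's weakness on attached bean and Nicotiana benthamiana. Because no single host reveals everything, run those two and attached Arabidopsis alongside tomato. Subtract droplet area, divide by the parent's mean for that host and run, and fit strain × host, allowing for run and plant. Finally, test whether burst-impaired Arabidopsis benefits the mutants more than the parent.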